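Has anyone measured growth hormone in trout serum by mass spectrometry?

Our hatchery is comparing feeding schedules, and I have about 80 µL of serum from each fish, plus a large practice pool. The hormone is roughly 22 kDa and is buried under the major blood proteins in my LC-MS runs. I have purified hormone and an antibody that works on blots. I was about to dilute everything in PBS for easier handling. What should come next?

Hold off on the PBS. You can remove much of the bulk protein with acetonitrile, but added salt lowers the solvent level at which small proteins become insoluble, so your hormone could be discarded with the pellet. Pure water preserves the separation. Aim for 60% acetonitrile, because a cautious 50% leaves more of the bulk behind. Avoid urea too, since the solvent already loosens protein structure and urea may hinder precipitation.

For each fish, mix 80 µL of serum with 80 µL of water and then 240 µL of acetonitrile. Follow 10 minutes of bath sonication at 20 °C with a 10-minute spin at 12,000 × g. Transfer the liquid and vacuum-dry it.

Trout serum differs from human serum, so treat this as a starting point. Take your pool through 45–70% at five-point intervals, checking pellets and supernatants with a protein stain and your antibody. Use the least solvent that clears the major proteins while sparing the hormone, and try extra water if that fails. Finally, compare purified hormone spiked into serum with the same amount spiked into supernatant to measure your losses.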